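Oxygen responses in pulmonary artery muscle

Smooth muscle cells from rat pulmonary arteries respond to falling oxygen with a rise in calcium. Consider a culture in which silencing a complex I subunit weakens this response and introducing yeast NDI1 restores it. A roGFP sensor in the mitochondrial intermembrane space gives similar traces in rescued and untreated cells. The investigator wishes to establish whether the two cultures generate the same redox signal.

Place the sensor in the compartment that the replacement enzyme faces. For NDI1, this is the matrix. Peroxide formed there may reach the intermembrane space, so matching traces in that space can conceal different sources.

Mouse glomus cells illustrate the risk. Their matrix ROS normally falls during acute hypoxia but rises when NDI1 is present, even alongside working complex I. The likely cause is electron leakage from NDI1 as reduced ubiquinone accumulates. Evidence is limited, and glomus mitochondria are unusually sensitive to oxygen, so the direction must be established afresh in muscle.

Express matrix roGFP in normal and silenced cultures, each with and without NDI1, and omit any GFP marker. Record continuously through baseline, hypoxia and recovery, finishing with 0.1 mM hydrogen peroxide to verify the sensor. Subtract background and form the excitation ratio R = F400/F484. Then calculate ΔR = R(hypoxia) − R(baseline), taking the hypoxic value before oxygen returns.

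Compare signs across the four cultures. A reversible positive ΔR confined to those with NDI1 indicates that the response has returned with a different distribution of ROS. It does not establish that ROS triggers the calcium rise.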